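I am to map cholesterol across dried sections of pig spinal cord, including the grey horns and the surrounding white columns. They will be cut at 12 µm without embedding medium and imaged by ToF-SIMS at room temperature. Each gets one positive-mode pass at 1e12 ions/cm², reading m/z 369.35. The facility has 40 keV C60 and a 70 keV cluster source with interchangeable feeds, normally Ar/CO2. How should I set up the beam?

Polymer smeared over the tissue would be the usual fear, but these sections will never touch embedding medium.

What needs thought is that I have a fixed number of impacts, and my instinct is to spend them on whatever breaks the fewest molecules. A molecule is counted only if it leaves the surface, carries a charge and survives. Improving its survival can cost more in the other two steps than it gains.

Here instinct says Ar/CO2. Yet in dried brain, under these conditions, 40 keV C60 gives more m/z 369 than 70 keV Ar/CO2 while fragmenting more, possibly because it ejects more material. For cord I can only suspect the same. If it holds, the horns could come out almost empty, and I would be describing a detection limit as anatomy.

So I won't take gentleness as a promise of counts. Nor will I simply switch to C60, which gives strong brain signals in some labs and nearly misses grey matter in others. Water clusters assist ionisation and show cholesterol in both kinds of brain tissue, so I'll start there, with about 20,000 molecules per cluster at 70 keV, or 0.20 eV/u. That optimum comes from pure films, and rankings shift with sample and polarity. On spare cord I'll therefore run all three beams in positive mode at matched dose, average five areas each in horn and column, and choose by counts / (dose × area) in the horns.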